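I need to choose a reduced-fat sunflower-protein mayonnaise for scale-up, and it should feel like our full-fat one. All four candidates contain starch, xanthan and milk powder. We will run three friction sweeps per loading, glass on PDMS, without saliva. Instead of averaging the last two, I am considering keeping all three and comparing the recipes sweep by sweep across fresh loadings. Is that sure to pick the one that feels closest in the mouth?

No. It stops your averaging from hiding a friction difference, but it does not establish which sweep, if any, reflects eating. You should still make the change. Friction in these mayonnaises can drop with successive sweeps, proportionally more at reduced fat, so the last two alone could make a poor candidate look like a match. Pooling all three would also shrink its shortfall.

Measure fresh loadings from several batches, cleaning and drying the contact between loadings. For each recipe and speed, calculate one mean for first sweeps, one for second sweeps and one for third sweeps. Subtract the corresponding full-fat mean from each, and judge those gaps against replicate scatter. Plot the readings in loading order too, to see whether any drop returns with each loading or belongs only to new pins.

A candidate that matches only in later sweeps has matched only after working. Even a first-sweep match may not hold with saliva. Shortlist the recipes that stay closest across all three sweeps, and have a tasting panel decide which to scale up.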